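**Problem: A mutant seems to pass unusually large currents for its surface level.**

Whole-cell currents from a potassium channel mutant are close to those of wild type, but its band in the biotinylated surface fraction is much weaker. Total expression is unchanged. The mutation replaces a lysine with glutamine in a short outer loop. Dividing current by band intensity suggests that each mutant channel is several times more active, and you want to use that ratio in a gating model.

The substitution removes an extracellular lysine, the very group that sulfo-NHS biotin labels. Your denominator may have fallen with no change in delivery, creating an apparent gain in activity that loading controls cannot expose.

**Check:** Model both constructs, disregarding buried, membrane-adjacent and salt-bridged lysines. The ratio is usable only if exposed lysines exist, the mutation leaves them undisturbed, and a known surface version labels well above an ER-retained version.

**Remedy:** Otherwise, remeasure delivery.

1. Coexpress EGFP-CAAX with C-terminal mCherry fusions of wild type, mutant and both controls.
2. Collect confocal sections of blindly selected cells under constant acquisition and threshold rules.
3. Compute each cell's Manders coefficient: EGFP intensity where both signals exceed threshold, divided by total above-threshold EGFP intensity. Compare means from independent transfections.
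4. Verify with plasma membrane blots normalized to Na/K-ATPase, judging contamination from an ER marker and the retained control.

If both methods show similar delivery, drop the biotin-based ratio. Do not substitute the coefficient as a precise denominator, since it is unvalidated for small differences. Test gating with single-channel recordings.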